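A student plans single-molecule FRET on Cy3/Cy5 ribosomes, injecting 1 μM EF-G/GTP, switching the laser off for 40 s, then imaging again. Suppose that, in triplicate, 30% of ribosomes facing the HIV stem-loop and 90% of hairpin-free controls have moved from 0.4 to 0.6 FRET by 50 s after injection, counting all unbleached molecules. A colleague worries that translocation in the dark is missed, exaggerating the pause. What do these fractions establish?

Your colleague's concern turns on whether you need to see the transition or only its result. A translocated ribosome stays at 0.6 FRET unless another aminoacyl-tRNA arrives, so one that moves in the dark is still counted when the laser returns. Dropping those molecules from a dwell-time histogram would inflate the wait, but your count includes them. The gap costs you only the timing of events within those 40 s.

Spontaneous back-rotation could also give 0.6 FRET, but brief excursions are distinguishable from a lasting switch, and they would tend to inflate the 30%, understating the pause. Depletion is implausible too, since 1 μM EF-G vastly exceeds the tethered ribosomes, and the controls reach 90% with the same supply.

The fractions therefore establish that the stem-loop really inhibits translocation: about 70% of ribosomes remain unmoved at 50 s, against 10% of controls, with no exaggeration from the dark interval. Single-exponential kinetics would give rough mean waits of 140 s and 22 s, about sixfold apart. That figure is only illustrative, because the controls may have plateaued much earlier, and one time point cannot distinguish uniform slowing from a stalled subpopulation.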